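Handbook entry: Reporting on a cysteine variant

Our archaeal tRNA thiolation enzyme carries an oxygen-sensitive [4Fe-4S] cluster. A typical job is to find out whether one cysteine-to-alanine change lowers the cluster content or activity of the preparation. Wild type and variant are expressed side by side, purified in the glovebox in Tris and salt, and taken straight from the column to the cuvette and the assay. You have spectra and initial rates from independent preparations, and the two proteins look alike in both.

1. Check the sample history. Reconstitution with excess iron and sulfide can refill a weakened site and make a ligand variant resemble wild type. These proteins went directly from purification to measurement, so that cannot explain their similarity. Proceed with the ordinary comparison.
2. Subtract the buffer blank and calculate A410/A280 for each preparation. The ratio corrects for differences in protein concentration.
3. Divide the variant's ratio by that of the wild type purified alongside it. Pairing them limits the influence of day-to-day differences in growth and handling. A value near one indicates similar cluster occupancy.
4. Divide each initial rate by the amount of enzyme, using measurements within the linear range. A saturated assay would compress any difference.
5. Report both comparisons with their uncertainty across preparations, because this shows how small a change you could have detected.
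6. If the values agree, state that the substitution has no detectable effect on cluster absorbance or activity as isolated. That answers the question, and no further variants are needed.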